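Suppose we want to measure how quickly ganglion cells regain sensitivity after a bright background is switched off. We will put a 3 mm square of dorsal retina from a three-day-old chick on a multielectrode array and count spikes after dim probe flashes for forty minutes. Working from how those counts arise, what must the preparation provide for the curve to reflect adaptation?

Round every corner of the piece and keep it free of handling damage. The reasoning runs as follows.

A spike count reflects both adaptation and the condition of the tissue. Reading it as adaptation assumes that the condition stays constant.

In practice, corners of isolated chick retina tend to start spreading depression. The time a wave needs to cross is the width divided by its speed, and 3 mm at a few millimetres per minute gives about a minute. All electrodes can therefore lose responses almost together, and averaging them cannot rescue the curve.

Prevention has to address where waves begin. Corners may be vulnerable through shape or through injury, so we address both. We cut a rounded, fold-free piece 2–3 mm across, carry it on a spoon and trim forceps damage in the chamber. That rounding itself helps is the assumed step, though the full procedure is workable.

We will therefore prepare pieces this way, confirm stable flash responses beforehand, and reject any curve interrupted by an advancing milky front.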